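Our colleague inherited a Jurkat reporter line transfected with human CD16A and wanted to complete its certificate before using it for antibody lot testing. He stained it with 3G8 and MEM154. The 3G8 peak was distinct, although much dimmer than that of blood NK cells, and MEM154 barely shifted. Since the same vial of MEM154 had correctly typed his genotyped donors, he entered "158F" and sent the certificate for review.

The entry is unsupported. NK-92 transfectants expressing V can be clearly 3G8-positive yet weak with MEM154, probably because they have far less receptor than primary cells. This dim Jurkat line could behave likewise, and bright donor cells cannot test that possibility.

He should write "CD16A-positive by 3G8; residue 158 undetermined," then sequence the line's amplified cDNA across residues 48 and 158, including parental cells and a control without reverse transcriptase. MEM154 counts as support only if sequence-verified V and F Jurkat transfectants, cultured alike and with similar 3G8 signals, separate reproducibly.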